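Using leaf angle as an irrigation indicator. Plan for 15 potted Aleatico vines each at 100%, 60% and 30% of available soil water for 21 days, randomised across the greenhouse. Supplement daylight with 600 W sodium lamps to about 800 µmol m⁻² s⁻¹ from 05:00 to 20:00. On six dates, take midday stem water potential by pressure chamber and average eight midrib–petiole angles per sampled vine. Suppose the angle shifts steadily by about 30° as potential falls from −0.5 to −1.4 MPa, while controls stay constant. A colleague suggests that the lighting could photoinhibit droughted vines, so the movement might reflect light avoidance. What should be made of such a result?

Let's start with the light dose. We have about 800 µmol m⁻² s⁻¹, roughly 40% of full summer sun and around the level where grapevine photosynthesis approaches saturation. Over 15 hours that gives about 43 mol m⁻² per day, which is ordinary for a vineyard in summer. Droughted vines close their stomata and have more surplus light, but photorespiration and heat dissipation normally protect them well at this intensity. A stem potential of −1.4 MPa is substantial stress, though still familiar in vineyards.

For our colleague's explanation to take over, this moderate light would have to cause enough damage to drive much of a 30° movement. That is unlikely, while falling turgor and altered petiole posture readily explain a steady shift with water potential. The constant controls show that lamps and ageing alone do not move the leaves. They cannot exclude an interaction between drought and light, but if water deficit makes leaves turn away from light, the angle is still reporting water deficit.

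We might also wonder about heat from the sodium lamps. Randomisation spreads that across treatments, and any extra drying is reflected in the water potential we measure directly.

So we should read the result as good evidence that leaf angle tracks water status in these Aleatico vines between −0.5 and −1.4 MPa. Photoinhibition gives us no reason to redesign the experiment. Next we would use the scatter around the calibration to choose an irrigation threshold, and check that threshold outdoors before applying it in a vineyard.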